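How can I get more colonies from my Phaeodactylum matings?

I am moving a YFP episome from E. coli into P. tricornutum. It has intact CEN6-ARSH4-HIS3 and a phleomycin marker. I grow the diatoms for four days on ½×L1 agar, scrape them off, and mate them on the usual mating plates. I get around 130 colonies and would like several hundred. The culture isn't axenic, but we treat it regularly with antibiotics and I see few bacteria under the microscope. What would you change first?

Change the agar you grow the diatoms on before mating, so that it contains 5% LB. You should scrape off about twice as many cells, and an equal number of those cells should give about twice as many exconjugants. Harvesting extra plain plates would only make up the first of those differences.

People leave LB out because diatoms photosynthesise and broth seems likely to feed only the contaminants. But the benefit holds in non-axenic cultures with few bacteria, like yours. It may reflect a change in diatom physiology, although that is unproven.

1. Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Pour both growth and mating plates from this.
2. Grow the diatoms on it for four days at 18°C under lights. Check microscopically that bacteria haven't taken over, then resuspend at 5 × 10⁸ cells/mL.
3. Grow 50 mL of donor to an OD600 of 0.8–1.0, pellet it, and resuspend in 600 µL SOC.
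4. Mix 200 µL of each suspension, spread, and incubate in the dark for 90 minutes at 30°C.
5. Return the plates to 18°C and light for two days. Stopping at one day costs about two thirds of the colonies, though some of those would be siblings.
6. Replate on ½×L1 agar with 20 µg/mL phleomycin and wait 7–10 days.
7. Passage your colonies, confirm that no donors grow on LB at 37°C, and verify the episome by transforming extracted DNA into E. coli.

Run a no-donor control alongside, plus a vector without the maintenance region, which should give at least a hundredfold fewer colonies.

The evidence for LB is limited to one strain, so you can check yours by mating cells from both media at matched density. If the culture ever becomes heavily contaminated, reduce the bacteria before making that comparison.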